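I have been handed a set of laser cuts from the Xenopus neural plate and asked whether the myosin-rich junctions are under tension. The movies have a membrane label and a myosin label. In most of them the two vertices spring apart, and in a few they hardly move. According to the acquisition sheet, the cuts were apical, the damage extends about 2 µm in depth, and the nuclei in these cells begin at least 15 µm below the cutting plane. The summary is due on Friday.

Can I take outward movement at face value? I would hesitate in a flat epithelium with overlapping cells, where nuclei sit just under junctions and striking one is associated with movement that imitates recoil. That would call for a nuclear label and cuts placed clear of nuclei.

Here, though, the damage stops more than 10 µm short of any nucleus, so these movies will do. I will track both vertices, divide their initial gain in separation by the elapsed time, compare with uncut junctions, and summarise by embryo. I can read outward recoil as tension.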